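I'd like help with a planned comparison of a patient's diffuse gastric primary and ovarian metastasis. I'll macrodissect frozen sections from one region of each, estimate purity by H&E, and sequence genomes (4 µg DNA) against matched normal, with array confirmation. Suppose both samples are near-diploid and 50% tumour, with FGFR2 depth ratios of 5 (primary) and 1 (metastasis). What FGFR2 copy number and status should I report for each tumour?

The depth ratio averages tumour and normal DNA. With 50% purity and a near-diploid genome, the ratio equals (0.5 × C + 0.5 × 2)/2, where C is the copy number per tumour cell. A ratio of 5 gives 18 copies, and a ratio of 1 gives two.

Purity is difficult to judge by H&E in diffuse gastric cancer, but values of 40% or 60% would give about 22 or 15 copies in the primary and still two in the metastasis. Neither status would change, and somatic allele fractions can check the estimate.

Regional sampling could miss an amplified clone elsewhere in the metastasis. Within the sampled tissue, however, just 10% of tumour cells carrying 18 copies would raise the ratio to 1.4, which should be readily detectable. Sampling therefore limits claims about the whole lesion without undermining this measurement.

The primary should be reported as having high-level FGFR2 amplification, averaging about 18 copies per tumour cell, and the metastasis as non-amplified, with about two copies. The report should specify that these discordant results apply to the regions sampled. FISH on further blocks would be needed only to claim absence throughout the metastasis.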